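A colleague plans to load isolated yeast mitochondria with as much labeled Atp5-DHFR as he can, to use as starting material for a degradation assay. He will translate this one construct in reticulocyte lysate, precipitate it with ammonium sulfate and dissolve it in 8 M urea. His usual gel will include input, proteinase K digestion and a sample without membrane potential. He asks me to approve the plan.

This preparation causes trouble with DHFR fusions carrying the strong Oxa1 or Su9 presequence, whose import it lowers, and in comparisons of presequence strength, where it masks real differences. His plan involves neither. He wants only yield, and he is using the weak Atp5 presequence, for which the treatment raises import of exactly this kind of lysate-made fusion. The unresolved reason for the loss with other fusions has no bearing on that gain. His controls will confirm that the band is imported protein, so he should denature as planned.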